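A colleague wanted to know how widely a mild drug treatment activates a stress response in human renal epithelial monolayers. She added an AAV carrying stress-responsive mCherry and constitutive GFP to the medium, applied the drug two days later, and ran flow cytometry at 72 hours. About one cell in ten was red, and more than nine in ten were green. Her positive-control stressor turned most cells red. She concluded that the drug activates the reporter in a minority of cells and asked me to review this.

The constitutive GFP is present in nearly every cell, which settles the question of delivery. A signal in only a tenth of cultured renal cells can reflect a poorly suited capsid, typically AAV2 or AAV9, and would then call for a comparison with AAV6. That failure would have left most cells without either colour. Here the vector has arrived and is expressed, and the positive control shows that the reporter can respond. Her reading stands. She should keep this vector and report the red fraction among green cells.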